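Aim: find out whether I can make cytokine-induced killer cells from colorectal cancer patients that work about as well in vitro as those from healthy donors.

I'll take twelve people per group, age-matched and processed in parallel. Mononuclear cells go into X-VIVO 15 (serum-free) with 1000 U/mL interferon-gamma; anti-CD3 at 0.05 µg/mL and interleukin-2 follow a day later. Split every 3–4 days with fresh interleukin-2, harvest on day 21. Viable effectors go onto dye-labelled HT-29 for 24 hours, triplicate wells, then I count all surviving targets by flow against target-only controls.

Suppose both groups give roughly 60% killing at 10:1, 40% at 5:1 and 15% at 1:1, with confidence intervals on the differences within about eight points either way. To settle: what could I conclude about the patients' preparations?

Let's start with the medium, since we're growing these cells without serum. Medium can affect expansion and potency, but X-VIVO 15 is made for lymphocyte culture and is routinely used for these effectors. Both groups get it, so to create a false match it would have to selectively rescue patient cells or flatten everyone's activity. We have no particular reason to expect the first, and 60% killing argues against the second. Serum might shift the absolute numbers, but we're asking what this protocol produces.

Next, could our assay hide a difference? If killing were saturated, weaker effectors could look as good as stronger ones. But we go from 15% to 40% to 60% as we add cells, so the readout has room to move. Halving the dose from 10:1 costs about twenty points, so a twofold loss of potency would fall well outside our eight-point intervals. Counting all survivors, attached and floating, also means we capture the loss of targets that have disintegrated.

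So we can conclude that, under this protocol, the patients' day-21 preparations kill HT-29 about as well as those from age-matched healthy donors, per viable effector, with average differences no larger than about eight percentage points at each ratio. That margin is most persuasive at 5:1 and 10:1, since eight points is a large share of 15%. This meets your in vitro aim. We'd report expansion yield alongside it, and leave activity against patients' own tumours as a separate question.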